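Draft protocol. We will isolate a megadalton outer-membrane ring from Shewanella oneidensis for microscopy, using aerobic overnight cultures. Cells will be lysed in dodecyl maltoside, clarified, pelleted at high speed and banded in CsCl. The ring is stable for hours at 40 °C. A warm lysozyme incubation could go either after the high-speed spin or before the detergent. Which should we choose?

Comments. Warming might seem risky, but this ring tolerates it.

The options differ in how exposed the substrate is, and enzymes leave behind what they cannot reach. Proteins clumped on beads give fewer identifications after a long, mild digest than after a hot, rapid protocol, possibly for that reason. In Bacteroidetes, digesting only whole cells apparently spares wall fragments that drag OmpA-like proteins along with the target. I suspect that they could bury your ring too, so I favour digesting the pellet.

1. Lyse with detergent, clarify, and spin at 140,000 × g for 40 minutes.
2. Resuspend in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C.
3. Pellet again before CsCl.
4. Since the species differs, try both orders once on a split culture, looking for weaker OmpA-like bands with this one.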